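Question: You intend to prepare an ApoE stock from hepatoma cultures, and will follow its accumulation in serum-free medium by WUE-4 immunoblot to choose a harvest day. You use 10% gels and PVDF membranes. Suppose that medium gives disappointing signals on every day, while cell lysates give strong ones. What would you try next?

Model answer: Yield is being inferred from one binding interaction, which will understate any material whose recognition site is covered. Some histidine-tagged proteins, for example, slip through nickel columns although plentiful, possibly because their tags are hidden.

Here the exported protein may be the poorly recognised form, since it can be much more sialylated than cellular ApoE. I could end up discarding a productive culture.

WUE-4 under-detects sialylated ApoE despite SDS-PAGE, for reasons not yet proven. Before changing the culture, I would give paired aliquots of medium and lysate neuraminidase or buffer alone for one hour at 37°C, then blot them together. If sialylation is responsible, the medium should yield a faster, stronger band. I would choose the harvest day from fully digested samples.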